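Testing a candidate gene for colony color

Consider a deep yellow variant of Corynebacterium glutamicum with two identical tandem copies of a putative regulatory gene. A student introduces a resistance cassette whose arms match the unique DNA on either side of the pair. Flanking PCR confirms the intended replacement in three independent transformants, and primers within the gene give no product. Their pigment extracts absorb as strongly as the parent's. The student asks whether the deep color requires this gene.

Duplicated genes call for caution when a cassette can recombine with either repeat. Insertions may then be recovered almost entirely in one copy, leaving the influential copy working in every clone. Here, however, the arms bracket the whole pair, so each replacement removes both copies, as the absent internal product confirms. No surviving copy can account for the color.

The ordinary analysis therefore applies. The student should normalize absorbance to biomass, compare replicate cultures with the parent, and, if they agree, conclude that the gene is unnecessary for the deep color under these conditions.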